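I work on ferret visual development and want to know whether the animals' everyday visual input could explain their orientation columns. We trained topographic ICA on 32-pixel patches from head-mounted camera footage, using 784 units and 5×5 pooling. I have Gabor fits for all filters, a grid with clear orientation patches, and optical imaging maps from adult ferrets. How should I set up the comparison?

Ferret V1 maps visual space smoothly, so its columns correspond to regions of the visual field. Your grid groups units by correlated energy, and far-apart patches may cover one location with orthogonal preferences. The comparison therefore belongs in visual space.

1. Discard fits whose mean absolute error exceeds 12.5% of the filter's range.
2. Draw each remaining unit at its fitted center, with a cyclic orientation color and no smoothing. Rest your conclusion on this picture.
3. Form four equal orientation classes, then repeat with five and six. For a class of M units, count centers in B equal spatial bins, with B near M.
4. Calculate D = Σ p log(pB) over occupied bins, where p is the bin's share of centers. Rank it among 10,000 uniformly random sets of M points in the same region.

Ordinary or low values count against columns, provided the test detects synthetic domains at your unit count and scatter. High values must also beat orientation shuffles among the fixed centers. Expect scrambling, and bring in the ferret spacing measurements only if domains survive.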